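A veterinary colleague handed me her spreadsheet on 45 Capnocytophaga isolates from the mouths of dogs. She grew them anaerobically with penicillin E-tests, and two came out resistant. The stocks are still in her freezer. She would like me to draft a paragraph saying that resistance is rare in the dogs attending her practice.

I cannot write "rare" yet. E-tests tend to read penicillin inhibitory concentrations too low in Capnocytophaga grown this way, and might hide half or more of the resistance, though the amount is poorly established. Rechecking her two resistant isolates would reveal none of that. I need the other 43 tested too, by agar dilution on supplemented Brucella blood agar with the same breakpoint, and I will report that rate. Until then, my draft will say that two of 45 were resistant by strip, that susceptible results are unconfirmed, and that the true frequency may be substantially higher.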